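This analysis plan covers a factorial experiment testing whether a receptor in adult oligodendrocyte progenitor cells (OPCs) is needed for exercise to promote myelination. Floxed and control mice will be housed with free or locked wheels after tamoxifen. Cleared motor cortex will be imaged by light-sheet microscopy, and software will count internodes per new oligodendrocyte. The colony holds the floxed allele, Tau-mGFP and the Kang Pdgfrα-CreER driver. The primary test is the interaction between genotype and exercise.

Reconstruction will use the less efficient Rivers Pdgfrα-CreERT2 driver. Although specific with Rosa26-YFP, Kang can give widespread Tau-mGFP labeling that obscures individual cells, even after one tamoxifen dose. Because evidence is limited, we will first check cell resolution at days 7 and 30, alongside vehicle-treated and Cre-negative controls. Rivers labels some OPCs as well as their progeny, so PDGFRα-positive cells will be scored separately. Since recombination in roughly half of OPCs can dilute effects, we will confirm changes in oligodendrocyte production by counting EdU-positive, CC1-positive cells in Kang mice lacking Tau-mGFP.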